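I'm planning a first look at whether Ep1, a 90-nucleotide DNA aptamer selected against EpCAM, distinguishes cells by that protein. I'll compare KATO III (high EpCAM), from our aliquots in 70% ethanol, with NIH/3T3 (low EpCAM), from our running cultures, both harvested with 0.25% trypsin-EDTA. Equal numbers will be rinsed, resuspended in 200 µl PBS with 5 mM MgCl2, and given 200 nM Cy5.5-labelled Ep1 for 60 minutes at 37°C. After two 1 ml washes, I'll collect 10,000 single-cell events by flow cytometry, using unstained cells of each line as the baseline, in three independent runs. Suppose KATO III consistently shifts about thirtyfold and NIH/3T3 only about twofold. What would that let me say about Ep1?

The two samples differ in more than EpCAM. KATO III cells stored in 70% ethanol are fixed and permeabilised, and rinsing does not reseal them, whereas the NIH/3T3 cells are alive and intact.

That matters because a dye-labelled oligonucleotide can stick to cells regardless of sequence. On live cells, surface sticking and endocytosis usually give a modest signal, consistent with the twofold shift. In permeabilised cells, 200 nM probe has an hour to reach the cytoplasm and nucleus and bind abundant proteins and nucleic acids. This could readily produce a thirtyfold shift that survives two washes. Unstained baselines correct only for autofluorescence, and three runs would reproduce the same bias.

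The result would therefore say essentially nothing about EpCAM recognition, because KATO III would probably be much brighter even with an irrelevant sequence. Ep1 may be specific, but this comparison cannot show it. Both lines should be stained live, preferably after EDTA-only detachment and on ice, with dead cells excluded by a viability dye and a scrambled Cy5.5-labelled 90-mer run alongside. An antibody can confirm surface EpCAM. Binding above the scrambled control that disappears on EpCAM knockout or knockdown in KATO III would support the claim.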